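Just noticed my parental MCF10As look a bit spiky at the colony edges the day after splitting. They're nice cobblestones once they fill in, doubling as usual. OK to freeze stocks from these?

Yes, go ahead and freeze them. MCF10As commonly look spiky at colony edges after a split, because cells with free space spread and migrate. Cobblestones on filling in and a normal doubling time are just what you want.

Harvest at about 70 to 80% confluence, ideally having fed them the day before. Let the trypsin finish, often 15 minutes or more, so you collect the firmly attached cells too, then neutralise with serum-containing medium and spin at about 150 g for five minutes. Freeze around a million cells per vial in your usual mix, or growth medium with 20% horse serum and 10% DMSO. Cool them overnight at minus 80°C in a controlled-rate container, then move them to liquid nitrogen.

Record the passage number, test for mycoplasma if you haven't recently, and thaw one vial next week to check recovery. Expect the same spiky edges for a day or two when you do.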